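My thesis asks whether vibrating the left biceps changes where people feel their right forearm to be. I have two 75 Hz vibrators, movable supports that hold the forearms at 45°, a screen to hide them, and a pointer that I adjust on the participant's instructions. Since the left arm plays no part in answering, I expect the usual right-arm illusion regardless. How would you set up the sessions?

Plan for an effect that depends on posture. With the forearms parallel, adding left vibration should take roughly a fifth, or 2–3°, off the right arm's illusion. With the left turned outward about 90°, still at 45° elevation, that loss should mostly disappear.

Use both postures, each with right-only and bilateral vibration, in random order with at least three repeats. Start each trial by having both arms' flexors contract at the test angle for three seconds at 30–50% effort. Record the pointer, vibrate at about 1 mm for 30 seconds, and record it again before switching off. Wait for the baseline to return, because the illusion lingers.

Score each illusion as the first angle above horizontal minus the second. Your key test is the repeated-measures interaction, which asks whether right-only minus bilateral is greater with parallel arms. The expected size is tentative, so use pilot paired differences to choose a sample that can detect 2°. Finally, collect judgements of the vibrated left arm in both postures to verify that turning it leaves its stimulus effective.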